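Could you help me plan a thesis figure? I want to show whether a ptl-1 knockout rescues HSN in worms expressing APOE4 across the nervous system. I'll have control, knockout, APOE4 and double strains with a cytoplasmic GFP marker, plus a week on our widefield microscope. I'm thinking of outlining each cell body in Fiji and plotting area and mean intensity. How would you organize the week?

Change the measurement first. The knockout alone gives a larger-looking, dimmer soma without more bagging (internal hatching), so your plots could hide a rescue. Use the axon's route from soma to vulva. Its kinks resemble pathfinding mistakes, but they increase in APOE4 adults, and the knockout partly suppresses them along with bagging.

At mid-to-late L4, move the imaging animals of every strain onto FUdR as a precaution against distortion by larvae. Leave siblings fertile for bagging counts.

Save the microscope for adult day 3, aiming for 80–100 strictly side-lying worms per strain. With filenames masked, call one ventral segment or a two-segment right angle normal. Call an additional turn near 90°, an unusual stretch near 45° or an anterior hook abnormal. Run a chi-squared test, and use Fiji for supporting path lengths.

Give blebbing, beading and missing processes or cells their own panel, as they track bagging too. Both genetic changes dim GFP, so confirm losses independently, trying Nomarski optics first.

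Label the bends an age-related shape change, and present either panel as functional rescue only if all four strains rank as they do for bagging.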